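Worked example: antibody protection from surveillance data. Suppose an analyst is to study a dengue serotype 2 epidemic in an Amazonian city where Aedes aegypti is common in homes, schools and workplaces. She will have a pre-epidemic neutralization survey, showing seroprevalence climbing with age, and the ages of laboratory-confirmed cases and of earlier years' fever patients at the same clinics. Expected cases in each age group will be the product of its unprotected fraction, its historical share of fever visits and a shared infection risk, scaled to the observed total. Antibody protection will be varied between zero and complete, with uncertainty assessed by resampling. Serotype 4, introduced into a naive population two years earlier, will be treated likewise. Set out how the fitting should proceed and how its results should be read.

For each age group, let s be the pre-epidemic seroprevalence and h the historical share of fever visits. If antibody reduces the risk of disease by a fraction p, the unprotected fraction is 1 − ps. Expected cases are proportional to h(1 − ps), scaled to the observed total. The shared infection risk cancels in this scaling, so it need not be known.

The analyst steps p from zero to one and chooses the value that maximises the multinomial likelihood of the observed ages. She then resamples the survey participants, cases and historical patients, refitting each time to obtain a 95% interval. The information comes from the rise in seroprevalence with age: strong protection pushes cases towards the young, whereas no protection leaves them distributed like fever visits.

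Could infection risk vary enough with age to mislead her? To conceal strong protection, exposure would have to rise steeply with age. For illustration, with seroprevalences of 20% in children and 80% in adults, adults would need four times the exposure to mask complete protection. That is implausible when the vector bites in homes, schools and workplaces alike, and differences in clinic attendance are already represented by h. Serotype 4 also provides a check. With s near zero, its cases should follow h whatever the value of p, and a large age difference in exposure would appear as a misfit. Shared risk is thus a reasonable assumption.

She should expect serotype 4 to track the fever-visit distribution and read the serotype 2 fit directly. Cases concentrated in the young, with p near one, indicate strong protection. Cases resembling the historical ages, with p near zero, indicate little protection. An intermediate estimate whose interval excludes both extremes means that the measured antibodies gave partial protection against clinically attended disease.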